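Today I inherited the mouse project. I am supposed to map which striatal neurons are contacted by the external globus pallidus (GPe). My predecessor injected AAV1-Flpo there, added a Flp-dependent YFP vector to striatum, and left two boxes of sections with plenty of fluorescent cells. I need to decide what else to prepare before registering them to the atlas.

I should prepare two references, anterogradely labeled GPe terminals and striatal cells backfilled from GPe with FluoroGold, since AAV1 could have traveled either way. In rats, 7 × 10^12 vg/mL appears to reach chiefly recipients despite the enormous reverse pathway, but laboratories disagree, so my mice need checking.

For each label, I'll calculate matrix/(matrix + striosome) over equal neighboring areas defined by mu-opioid receptor staining. If terminals favor matrix and backfilled cells don't, matrix-biased YFP supports transsynaptic spread. YFP resembling FluoroGold suggests retrograde uptake. If the references match each other, I need another distinguishing feature.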